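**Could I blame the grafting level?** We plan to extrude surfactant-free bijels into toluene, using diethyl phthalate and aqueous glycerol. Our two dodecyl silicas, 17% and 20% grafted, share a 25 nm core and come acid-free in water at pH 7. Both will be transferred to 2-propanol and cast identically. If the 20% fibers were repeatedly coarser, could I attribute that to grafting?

**Best answer:** Moving particles between solvents invites doubt, because a surface can retain the condition of its previous bath. After acid-catalyzed grafting, three water washes leave silica near pH 3, and its bijels can be about ten times coarser than after adjustment to pH 7–8, for reasons unknown.

That requires leftover acid, though, and you have none. Both stocks leave water at the same pH, already in the recommended range. So yes, attribute the difference to grafting, at this pH and in these liquids. Centrifuge and redisperse each twice in 2-propanol, and cast at 16 wt% particles as usual.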